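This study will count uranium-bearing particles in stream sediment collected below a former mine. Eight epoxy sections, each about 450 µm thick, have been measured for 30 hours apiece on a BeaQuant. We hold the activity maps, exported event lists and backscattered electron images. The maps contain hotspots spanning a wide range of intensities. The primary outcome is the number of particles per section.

Hotspots will qualify as particles only after their count rates are examined over time. At this thickness, surface air pockets can generate weak false signals that neither energy spectra nor repositioning will reliably expose.

1. For every hotspot, we will sort events into 25 bins of 72 minutes, retaining the start of the run, and plot each bin's share.
2. Flat profiles will indicate steady sources. A rise over several hours followed by a plateau will suggest an air pocket, and a decline will suggest dust or electronic discharge. Erratic profiles will also be flagged.
3. To allow for noise, we will calculate χ² = Σ(n − m)²/m, where n is a bin's raw count and m is the mean, merging bins until m exceeds five. Degrees of freedom will equal bins minus one. Sparse, flat profiles will remain unresolved.
4. We will check the electron images for voids and map elements at steady spots. Doubtful sections will be polished below 100 µm and remeasured, although this removes some grains.

Steady, probably artifactual and unresolved spots will be tabulated separately alongside thickness. Counts will represent roughly the top 20 µm, from which uranium alphas escape.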